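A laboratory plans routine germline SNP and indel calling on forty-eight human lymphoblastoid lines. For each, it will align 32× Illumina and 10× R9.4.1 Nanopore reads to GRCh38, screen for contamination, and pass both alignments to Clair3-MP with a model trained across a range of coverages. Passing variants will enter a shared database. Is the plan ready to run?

The plan supplements sufficient, accurate data with a little inaccurate data, and never measures what the supplement does. Such additions can lower accuracy, since their benefits are confined to a few difficult cases while their noise reaches many easy ones.

Here, the long reads may help in duplications, but they add contradictory alleles at homopolymers and tandem repeats throughout the genome. The database would inherit avoidable errors, notably in indels.

The plan needs a baseline first. Near these depths, joint calling can have triple the error of Illumina alone, training notwithstanding. Gains generally require Illumina below about 15×, or Nanopore near 30× for SNPs and duplications. Because laboratories disagree about the effect, check it on an independent truth sample downsampled to 32× and 10×. Compare joint and single-platform calls for SNPs and indels separately, and deposit Illumina-only calls unless combining proves more accurate.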